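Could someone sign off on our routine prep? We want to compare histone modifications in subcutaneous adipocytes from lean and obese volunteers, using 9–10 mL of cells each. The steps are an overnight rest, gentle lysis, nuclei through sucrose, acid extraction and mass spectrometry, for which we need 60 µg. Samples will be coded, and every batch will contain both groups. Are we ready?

**Best answer:** Batch effects would be the standard complaint, and your mixed batches take care of that.

I would question passing limited material through two steps with overlapping jobs. You pay for both in recovery, often unevenly, while the extra one may add little purity.

The overlap is between isolating nuclei and adding acid, since acid alone leaves fat floating and most nonbasic protein insoluble. For reasons still unclear, adipocyte nuclear preparations can give low, erratic yields, so volunteers with enough histone could miss your 60 µg cutoff. On the modest evidence available, whole cells yield two to three times more protein, about 60–70% of it histone.

Make one change before starting: omit the nuclei and homogenize drained cells straight into 0.33 M sulfuric acid. Try one packed-cell volume, with five Dounce strokes. Skim the oil after a 10-minute spin at 250 × g, then rotate the pellet and aqueous phase together for 2 hours at 4°C. Finish with an hour at 100,000 × g and precipitate the supernatant in 25% trichloroacetic acid.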